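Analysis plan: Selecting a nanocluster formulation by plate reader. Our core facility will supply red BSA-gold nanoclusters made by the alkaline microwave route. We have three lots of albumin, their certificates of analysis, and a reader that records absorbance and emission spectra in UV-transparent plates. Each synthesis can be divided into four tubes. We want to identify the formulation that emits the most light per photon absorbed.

We will first require ≥98% purity, the largest influence, and then classify lots by defatting. Ranking by cleanliness alone would overlook the modest brightening from bound fatty acids. Non-defatted lots are preferred for unsupplemented use.

Fresh syntheses from defatted lots will receive 0, 1, 2 or 6 equivalents of palmitic acid (equivalents × BSA mass × 256/66,400) at constant ethanol. Using dilute, age-matched wells excited at 280 nm, we will regress red emission per unit absorbance on dose within batches. We anticipate about a quarter more at six equivalents, but limited evidence makes confirmation necessary for each lot.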